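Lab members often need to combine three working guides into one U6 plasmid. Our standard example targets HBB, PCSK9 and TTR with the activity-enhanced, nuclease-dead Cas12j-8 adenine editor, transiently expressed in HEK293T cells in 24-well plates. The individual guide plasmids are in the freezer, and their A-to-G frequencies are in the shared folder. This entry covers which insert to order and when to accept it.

1. Alternate repeats with your three spacers, starting with a repeat. Although losing RuvC blocks processing in vitro, such arrays edit comparably to individual guides in these cells.
2. Finish with the terminator alone, since editing does not appear to require a 3′ HDV ribozyme.
3. Test against the original plasmids, separately and combined, keeping editor and total guide DNA unchanged. The design rests on little evidence so far.
4. Accept an array that equals the combined plasmids within replicate scatter. Try ribozymes or tRNAs only after a shortfall, because their benefit here is unproven.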